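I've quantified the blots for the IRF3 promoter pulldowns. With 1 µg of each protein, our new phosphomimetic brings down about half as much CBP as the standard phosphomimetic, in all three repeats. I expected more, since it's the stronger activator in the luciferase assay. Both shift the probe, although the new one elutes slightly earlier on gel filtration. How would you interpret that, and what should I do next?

I'd first suspect that 1 µg of the new protein puts a different amount of usable IRF3 on the DNA. A shift shows that both bind, but not equally well. In order, I'd consider these explanations:

- The new prep contains larger oligomers or some aggregate, lowering occupancy or masking the CBP surface. Earlier elution fits, although more complete dimerization or a more extended shape would too. Use fresh peak fractions, and check the mass by SEC-MALS or mass photometry.
- It recruits CBP well, but 1 µg is past its optimum, perhaps because free IRF3 competes with the beads for CBP. Use less. Wash before adding extract too, though bound IRF3 can still come off afterward.
- It really recruits less CBP. Stronger luciferase activity could come from higher expression, more nuclear protein or a preference for p300.

Start by titrating both at 0, 0.1, 0.3, 1 and 2 µg with fixed DNA and extract. Blot beads and supernatants for IRF3 and CBP, using a tag antibody if possible in case the mutations affect detection. Their optima may differ, so compare total CBP recovered and CBP per bound IRF3 at each protein's best input and neighboring doses, subtracting the no-IRF3 background.

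Less bound IRF3 with a normal ratio points to occupancy, while better recovery at lower input points to overloading. If the ratio stays low throughout with clean dimer, accept the difference, probe for p300 and compare nuclear IRF3 levels in the reporter cells.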